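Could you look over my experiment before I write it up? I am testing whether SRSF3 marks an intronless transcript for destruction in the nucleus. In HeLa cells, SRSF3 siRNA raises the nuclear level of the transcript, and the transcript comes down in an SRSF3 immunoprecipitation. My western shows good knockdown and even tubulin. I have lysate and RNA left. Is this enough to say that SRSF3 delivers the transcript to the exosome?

Go back to that lysate first. In HeLa cells, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. Even an RNA that SRSF3 binds could accumulate because this machinery is depleted, and your present blot would never show it.

1. Probe knockdown and control for all three proteins, plus SRSF3, RRP40 and tubulin. Quantify against dilutions of control lysate. This step matters most.
2. Measure a known NEXT substrate, such as a promoter upstream transcript, in nuclear RNA, with RRP40 knockdown as a positive control. If it rises along with your transcript, suspect generally impaired decay.
3. If a subunit falls, examine its mRNA abundance and splicing, try restoring it, and blot the entire complex again.
4. Mutate the transcript's SRSF3 sites and measure decay in undepleted cells. Follow nucleus and cytoplasm, since SRSF3 also aids export.

Unchanged subunits and control substrate would make the indirect route unlikely. While NEXT is reduced or unmeasured, write that SRSF3 promotes turnover directly or indirectly, and name NEXT loss as a possible cause.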